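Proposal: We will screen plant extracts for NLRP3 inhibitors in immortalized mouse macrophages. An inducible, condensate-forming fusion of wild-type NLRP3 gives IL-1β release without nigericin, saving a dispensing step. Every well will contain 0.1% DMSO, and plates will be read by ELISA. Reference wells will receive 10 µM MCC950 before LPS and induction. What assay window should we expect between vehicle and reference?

Review: Solvent effects are the usual objection, but DMSO is low and equal throughout. My concern is that the shortcut activates the target by herding it into clusters, while the reference compound works by preserving its idle form. Proteins held at such close quarters may no longer settle into the form that a drug of this sort requires.

The condensate probably has that effect on the closed NACHT domain. Expect reference wells close to vehicle, leaving almost no window and making a responsive assay look useless.

NLRP3 activated by this scaffold resists MCC950 despite its normal sequence and pretreatment, but still signals through NACHT and responds to other inhibitors. Pilot CY-09 (1.5–6 µM) and oridonin (0.5–2.5 µM) as replacement references, adding them 30 minutes before LPS and inducer and sampling about 11 hours later. Set the window with the most effective dose that leaves a NACHT-free, trimerized pyrin domain control unaffected.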